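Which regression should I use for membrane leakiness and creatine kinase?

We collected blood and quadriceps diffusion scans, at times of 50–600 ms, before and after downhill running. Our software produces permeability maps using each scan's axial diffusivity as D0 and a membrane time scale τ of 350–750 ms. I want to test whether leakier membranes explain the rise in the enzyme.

A quick regression could mistake a change in axial diffusivity for membrane damage. Permeability is √(D0/(4τ)), so your maps largely reflect that diffusivity and your τ limits. Drop it as a physiological predictor and compare diameters instead.

Those need refitting, since axial diffusivity probably overestimates D0 and makes fibers look smaller. Fit region-averaged radial curves freely, then use the results to rescale axial diffusivity and reset the τ limits. Healthy legs suggest a factor near 0.9, but recalibrate it after exercise. Even then, constrained permeability cannot establish leakiness.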